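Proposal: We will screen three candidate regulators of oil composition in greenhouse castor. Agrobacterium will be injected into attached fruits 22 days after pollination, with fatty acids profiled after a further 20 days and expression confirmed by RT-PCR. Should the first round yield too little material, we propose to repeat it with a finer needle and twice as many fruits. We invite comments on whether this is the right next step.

Review: Both rounds ask tissue at the start of its development to withstand an injury for a long time. If tolerance depends on maturity, a repeat at the same stage inherits the original weakness, and doubling a yield close to zero achieves little.

That is the likely outcome here. Castor seeds injected at 20–30 days nearly all abort within 20 days, possibly because the endosperm is still dividing. Nobody knows whether a gentler injection would save them, so the finer needle is a gamble. Two failed rounds might persuade you that the method doesn't work in your cultivar, and three good candidates would go untested.

Change the age, and do so in the first round. Inject at about 40 days after pollination, when oil synthesis peaks. Waiting until 50 improves survival but leaves little synthesis to influence. Reasonable working settings are a 0.33 mm needle, about 300 µL at an optical density of 0.2, and a second hole for pressure relief. Budget for losing 50–60% of fruits even then, so that ten usable fruits require at least 25 injected per construct, and more if some fail to express. Because the timing rests on limited evidence and shifts with cultivar and temperature, your fallback should be a pilot at 35, 40 and 45 days, each followed for the whole 20 days.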